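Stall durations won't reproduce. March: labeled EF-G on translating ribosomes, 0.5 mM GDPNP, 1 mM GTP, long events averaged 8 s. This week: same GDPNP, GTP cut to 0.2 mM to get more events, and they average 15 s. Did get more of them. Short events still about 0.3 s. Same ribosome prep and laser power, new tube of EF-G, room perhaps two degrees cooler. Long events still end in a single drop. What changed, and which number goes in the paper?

Most likely the GTP cut, which raised GDPNP:GTP from 1:2 to 2.5:1. EF-G appears to escape by exchanging GDPNP for GTP while still on the ribosome. With less GTP it more often rebinds GDPNP, so stalls get longer as well as more common, and still end in one drop. Exchange is inferred from kinetics, so check that long events have no gaps suggesting EF-G replacement.

Next is bleaching, since a weaker oxygen scavenger in March could have shortened events at the same power. Two degrees is unlikely to double a lifetime, and unchanged short events argue against the new EF-G.

Run 1:9, 1:2, 2.5:1 and GTP alone side by side at 1.5 mM total nucleotide, with one EF-G tube, fresh scavenger, and matched temperature and free magnesium, then repeat at half power. Fit the slow lifetime and fraction separately for each.

If duration rises with the ratio, both numbers belong in the paper, bleach-corrected and each with its ratio. If it's flat, report the new corrected value.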